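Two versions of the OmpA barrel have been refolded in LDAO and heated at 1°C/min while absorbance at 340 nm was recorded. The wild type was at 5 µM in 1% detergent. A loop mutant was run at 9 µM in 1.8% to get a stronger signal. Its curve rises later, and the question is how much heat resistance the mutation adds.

Turbidity appears when heated proteins meet and stick. More protein, P, favors encounters, while more detergent, D, may keep molecules apart. For small changes at one heating rate, write the midpoint shift as

ΔTm ≈ −a Δln P + b Δln D.

Scaling both by k preserves their ratio but leaves

ΔTm ≈ (b − a) ln k.

Here k is 1.8, and the shift vanishes only if a equals b. Detergent protection can apparently win even when micelles vastly outnumber proteins, so a neutral mutation could look beneficial.

Two unknowns require two series. Estimate −a by plotting Tm against ln P for 5–25 µM wild type in 1% LDAO. Estimate b − a by scaling protein with detergent over 0.5–4% LDAO. Use local slopes, which may have opposite signs, and exclude misfolded or oligomeric samples. Take each Tm from a sigmoid fitted after blank subtraction.

The separation mechanism is untested and the evidence is narrow, so measure the slopes yourself. To isolate the mutation's contribution, rescan independent refoldings of both proteins at 5 µM, 1% LDAO and 1°C/min.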